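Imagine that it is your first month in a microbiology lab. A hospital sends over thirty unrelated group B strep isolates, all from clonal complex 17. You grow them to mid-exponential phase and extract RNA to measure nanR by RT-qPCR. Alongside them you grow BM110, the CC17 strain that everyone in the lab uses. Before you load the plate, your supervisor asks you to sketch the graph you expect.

Most of you would draw thirty bars level with BM110. But ask yourselves how a strain becomes everybody's favorite. This one accepts DNA easily, because it is missing SagCOH1II, a restriction-modification system found in about ninety percent of its lineage. That system also methylates DNA just upstream of nanR and turns transcription up. So multiply thirty by 0.9, and draw about twenty-three plus four, that is twenty-seven, bars above your reference. For this gene, BM110 behaves like a deletion mutant.

Which bars stay low? Screen for the system by PCR, check that its genes are intact, and try cutting each genome with an enzyme that the methylation blocks. Carriers resist. Check for the upstream motif as well.

How tall are the others? You have to measure that, so run cDNA dilutions from a carrier and a noncarrier, and keep both on every plate. Then group your isolates by carriage. We know little about natural CC17 noncarriers, so verify that yours really match BM110. And remember that this prediction concerns nanR. Most genes won't budge.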